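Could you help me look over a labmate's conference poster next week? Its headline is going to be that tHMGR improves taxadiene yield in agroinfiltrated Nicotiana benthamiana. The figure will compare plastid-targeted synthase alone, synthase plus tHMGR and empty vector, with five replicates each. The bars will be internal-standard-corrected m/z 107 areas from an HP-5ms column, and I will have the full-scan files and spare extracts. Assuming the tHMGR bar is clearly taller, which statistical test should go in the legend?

Each bar sums everything that produces m/z 107 within the integration window. In leaves given tHMGR, that includes a host compound eluting roughly 0.1 minute before taxadiene, which also shares 122, 257 and 272. The bar can therefore grow with no extra taxadiene, and no statistical test will distinguish the two explanations.

Begin with the raw files. Plot m/z 218, 203, 175 and 147 through the peak and compare the boosted samples with synthase alone. Those additional ions point to the host compound.

Next, ask your labmate to infiltrate tHMGR by itself alongside the two synthase treatments, since the empty vector cannot show what the booster raises. The bars can stand if that extract has no lookalike and the combined peak is taxadiene throughout. If there is overlap, try a revised oven program or another column on a mixture of booster-only and synthase-only extracts, then remeasure.

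Run the statistics only on resolved taxadiene areas. If those are not ready before printing, change the headline to say that the effect of tHMGR is undetermined.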